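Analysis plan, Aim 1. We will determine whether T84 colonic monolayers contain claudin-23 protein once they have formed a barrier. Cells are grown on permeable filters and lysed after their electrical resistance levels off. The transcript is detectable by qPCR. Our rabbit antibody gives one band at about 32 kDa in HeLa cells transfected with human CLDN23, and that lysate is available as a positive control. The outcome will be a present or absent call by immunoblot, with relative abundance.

The endogenous band will be defined by its loss on knockdown, whatever its apparent mass. Alignment with the HeLa band will not be required. Claudins assemble with one another, and some assemblies survive SDS-PAGE, so scoring only the 32 kDa region could produce a false call of absence.

1. Expected position. We will anticipate endogenous claudin-23 near 130 kDa in T84 cells and mark 32 kDa as the monomer reference. This expectation rests on limited evidence, and we will confirm it with our own antibody and protocol.

2. Blotting. We will use a gradient gel and transfer conditions covering roughly 15 to 250 kDa. Membranes will be probed uncut, and every lane will be imaged in full.

3. Antibody controls. Claudin-null cells expressing claudin-23 or other single claudins will test recognition and cross-reactivity. They will play no part in setting the measurement window.

4. Band assignment. T84 cells carrying a non-silencing shRNA will run beside cells carrying each of two independent CLDN23 shRNAs. We will accept bands that fall with both and check that junctional immunostaining also falls. Bands that persist despite effective depletion will be excluded as probably nonspecific.

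5. Culture matching. All lanes will be matched for confluence and days on filters. Claudin-23 rises with differentiation, so a lagging culture could imitate a knockdown.

6. Quantification. Validated bands will be background-subtracted and normalized to total protein. We will report their observed masses with the lysis buffer, reducing agent, and heating time and temperature.

7. Interpretation. Apparent mass divided by monomer mass will give a rough subunit count. A ratio of 130/32, or about four, is compatible with a tetramer but cannot prove one, since other claudins could be present and membrane proteins often migrate anomalously. We will describe any such signal as a knockdown-sensitive band consistent with an SDS-stable oligomer.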